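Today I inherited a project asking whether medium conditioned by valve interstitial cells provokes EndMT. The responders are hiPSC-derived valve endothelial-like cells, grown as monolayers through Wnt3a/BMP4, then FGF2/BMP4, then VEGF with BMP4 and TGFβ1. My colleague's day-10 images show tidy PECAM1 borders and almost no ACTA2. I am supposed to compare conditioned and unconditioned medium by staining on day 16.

That last dose of BMP4 and TGFβ1 worries me. However tidy they look now, these responders could become mesenchymal unaided, masking any secreted signal. I'll specify fresh progenitors from day 4 to day 10 in E6 with 100 ng/mL VEGF-165 as the only specification factor. Both test media will then carry that same dose, which should keep the controls largely endothelial. Other labs report mixed outcomes and different drift times, so I'll first check that our untreated cells still form cobblestones with PECAM1 and nuclear NFATC1 on day 16.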